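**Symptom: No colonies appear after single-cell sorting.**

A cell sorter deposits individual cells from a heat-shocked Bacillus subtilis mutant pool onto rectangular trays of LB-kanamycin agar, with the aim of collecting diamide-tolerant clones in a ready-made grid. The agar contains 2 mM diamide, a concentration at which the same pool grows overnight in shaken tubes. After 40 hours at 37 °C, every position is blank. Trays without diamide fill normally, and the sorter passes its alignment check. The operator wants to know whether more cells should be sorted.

**Likely cause.** The dose is too high for isolated cells. Colony formation can fail at even a fifth of a concentration that merely delays liquid growth. Diamide is spent when it oxidises thiols, so the population in a tube can probably exhaust it, whereas the agar around a sorted cell keeps replenishing it. This explanation is unproven, and heat shock and kanamycin may add to the sensitivity. Trays run with and without each treatment would show their contribution. Sorting more cells at 2 mM is unlikely to help.

**Remedy.**

1. Pour trays with 0, 50, 100, 200, 300 and 400 µM diamide. Add it to cooled agar, protect the trays from light and use them fresh. Keep all the levels, since a twofold change can skip the useful range.
2. Sort the pool with the intended pretreatment, antibiotic, gates and spacing. Include a kanamycin-resistant reference with parental tolerance. A dose borrowed from densely spread plates also needs this check.
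3. Inspect at 16, 24 and 40 hours. Choose a level that suppresses the reference and weak late growth while allowing distinct colonies from the pool. Tolerant cells may be rare, so sort extra trays near the reference's cutoff.
4. If only the zero tray grows, reduce the dose again. Extending incubation invites spontaneous mutants.
5. Scale up, estimating cells screened as positions sorted × the fraction growing on kanamycin alone. Siblings make the number of independent mutants smaller.
6. Transfer colonies at each inspection to kanamycin agar without diamide.
7. Test each clone by adding 10 µL of overnight culture to 200 µL of LB with 2 mM diamide. Match the inocula, include at least three parental wells and read for 30 hours. Keep clones reaching OD600 0.5 more than one standard deviation before the parental mean.
8. Map the mutations and confirm rebuilt strains at several doses.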